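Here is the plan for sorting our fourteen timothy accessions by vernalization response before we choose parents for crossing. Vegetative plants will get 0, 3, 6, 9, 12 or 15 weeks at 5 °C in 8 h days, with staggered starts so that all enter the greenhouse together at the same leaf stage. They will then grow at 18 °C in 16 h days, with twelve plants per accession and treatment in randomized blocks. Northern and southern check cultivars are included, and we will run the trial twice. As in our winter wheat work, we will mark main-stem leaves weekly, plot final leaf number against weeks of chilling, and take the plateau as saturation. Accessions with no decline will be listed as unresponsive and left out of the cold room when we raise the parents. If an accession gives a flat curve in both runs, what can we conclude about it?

Final leaf number works in winter wheat because the main stem reliably ends in an ear, and its behavior is a fair guide to the rest of the plant. Timothy is a perennial whose tillers can have different fates. Each may head, elongate without heading, stay vegetative or die, and your marked stem records only one of those outcomes.

That matters because long days alone can bring many timothy plants to flower. At 16 h, the main stem might head after the same number of leaves in every treatment, while chilling determines whether its tillers produce many heads or hardly any. Cold could also speed stem elongation and heading without removing a leaf. Either response would give you a flat curve in an accession that is much easier to cross after chilling.

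There is also the question of main stems that never head. They have no final leaf number, so they could drop out of the plot. Timothy accessions are genetically mixed, and if three unchilled plants head compared with all twelve chilled ones, the means could match while concealing a strong requirement. I would watch for this particularly in northern material, for which 16 h may be a marginal daylength.

The usual design worries seem well covered. Entry at a common leaf stage and date largely removes differences in size and greenhouse conditions, and fifteen weeks should be long enough to reveal at least a partial response. The checks can show that the cold treatment worked, and the second run guards against chance. But repeating the trial would reproduce the same blind spot, and responsive checks would not tell you how another accession's tillers behave.

From two flat curves, I would conclude only that chilling did not detectably reduce leaf number on the main stems that headed under these conditions. I am confident that this is too little to label the accession unresponsive, though I cannot say how many would be misclassified. Run the trial, but also record each plant's first heading date, including failures, and its number of heads at a fixed time. Leave an accession out of the cold room only if its unchilled plants head about as reliably, promptly and abundantly as its chilled ones.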